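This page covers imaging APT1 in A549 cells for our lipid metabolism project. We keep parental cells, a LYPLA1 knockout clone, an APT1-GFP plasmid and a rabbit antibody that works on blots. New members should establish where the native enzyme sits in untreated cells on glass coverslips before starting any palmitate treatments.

1. Fix parental and knockout cells in 3% paraformaldehyde for 20 minutes at 37°C. Quench leftover aldehyde with 50 mM ammonium chloride for 10 minutes, washing before and after.
2. **In place of permeabilization, incubate for 30 minutes in 5% SDS, 10 mM Tris base, 1 mM EDTA, pH 9.0, then heat submerged for 5 minutes at 95°C.** This step is decisive because Triton can leave native APT1 undetectable, probably through epitope masking.
3. Cool and wash at least three times in PBS, since residual SDS damages antibodies.
4. Block overnight at 4°C in 0.5% BSA to limit background. Apply primary and secondary antibodies for 30 minutes apiece, with three washes after each.
5. Include TOM20 and GM130 co-stains to identify organelles and confirm their preservation. Expect chiefly mitochondrial APT1. Avoid using APT1-GFP as a reference, because its tag apparently causes its Golgi and surface distribution.
6. Initially, run both genotypes with 0.1% Triton too, because retrieval succeeds inconsistently between labs. Continue with the treatment whose signal is absent from knockouts.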